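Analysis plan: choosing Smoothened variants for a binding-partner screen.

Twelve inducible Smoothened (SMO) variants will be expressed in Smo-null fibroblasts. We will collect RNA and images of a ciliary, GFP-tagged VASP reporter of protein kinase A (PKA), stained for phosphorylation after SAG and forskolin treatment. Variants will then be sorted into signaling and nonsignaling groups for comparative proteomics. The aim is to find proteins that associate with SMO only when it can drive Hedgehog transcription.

An SMO variant can suppress the ciliary PKA reporter without inducing Gli1. The pseudosubstrate mutant W622A/R632A/R633A (WRR) does so in SAG-treated fibroblasts. Sorting on images would put such a variant in the signaling group and could hide the very partners we want. Because results differ between labs, we will check both readouts in our own lines before assigning groups.

1. We will measure the reporter and Gli1 mRNA for every variant, with and without SAG, beside null and wild-type cells. A635S will be the control for impaired suppression, with no requirement that it reach the null level. WRR will not serve as a negative control for suppression.
2. Without SAG, we will titrate forskolin to an intermediate response and confirm that the PKA inhibitor H89 blocks it. Reporter runs will start from 100 nM SAG for 24 hours, followed by 100 nM forskolin for 15 minutes.
3. We will segment cilia on GFP and calculate (phospho-VASP minus its surrounding background) divided by (GFP minus its surrounding background).
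4. We will verify that ciliary SMO levels match across expressing lines, so that abundance is not mistaken for function. If SAG-treated wild type does not differ from null, sorting will wait until the assay is fixed.
5. Each variant will receive separate entries for suppression and Gli1 induction. Agreement between them will be relied on only for that variant under these conditions.
6. Where they disagree, we will try a SAG titration beside wild type. Its ability to reveal a partial defect is unproven, so group assignment will not depend on it.

Gli1 induction will define the signaling group. Variants that suppress the reporter without inducing Gli1 will form a separately reported subset of the nonsignaling group, and we will make no claim from their low signal that they bind PKA normally.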